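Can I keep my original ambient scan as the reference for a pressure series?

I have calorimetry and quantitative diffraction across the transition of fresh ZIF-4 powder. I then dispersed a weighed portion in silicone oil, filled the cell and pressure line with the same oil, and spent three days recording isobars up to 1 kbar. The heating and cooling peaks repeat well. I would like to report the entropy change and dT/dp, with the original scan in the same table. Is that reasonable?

Best answer: Yes, go ahead. An original scan stops being a valid reference when the pressure medium gets into the pores. Compressed nitrogen can do this, and within hours it can lastingly move the transition by tens of kelvin and leave much of the powder inactive. Such powder has to be characterized again as a new material.

Your cell and line contained silicone oil, whose molecules are too bulky to enter ZIF-4. You were compressing the empty framework, which is reported to behave reversibly in that fluid up to 4 kbar, well beyond your range.

Subtract the baseline from each isobar and integrate dQ/T over the peak. Divide by the mass of powder, excluding the oil, to get the entropy change per total mass. If your existing diffraction shows that some powder never transforms, also report that value divided by the transforming fraction. Fit transition temperature against pressure for dT/dp, keeping heating and cooling separate. Your fresh scan belongs in the table with the rest.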